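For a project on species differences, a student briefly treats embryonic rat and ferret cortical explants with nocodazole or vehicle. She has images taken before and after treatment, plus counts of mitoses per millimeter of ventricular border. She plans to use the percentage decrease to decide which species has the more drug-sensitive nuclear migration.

**1. Why could her ranking be wrong?**

Nocodazole can thin the wall and lengthen the border 20–30%, reducing density roughly 20% without removing any mitoses. One species might simply spread more.

**2. What should she calculate first?**

For each species, she should trace between consistent landmarks, divide the treated fold change in length by the vehicle fold change, and multiply treated density by that factor. Only remaining differences merit interpretation.

**3. Could she just assume a factor of 1.25?**

No. Results conflict between laboratories, so she must check each species using her own images.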